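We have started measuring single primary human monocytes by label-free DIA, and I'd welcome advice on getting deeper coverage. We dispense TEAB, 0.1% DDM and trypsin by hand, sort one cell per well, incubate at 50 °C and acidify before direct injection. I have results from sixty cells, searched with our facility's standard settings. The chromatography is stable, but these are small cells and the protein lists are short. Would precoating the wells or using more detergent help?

I would try reducing the cysteines first. Your mix leaves them disulfide-bonded or open to oxidation, so their peptides go unidentified, and detergent cannot fix that. Precoating is unlikely to help when DDM is already present, and even 0.01% can be enough.

As a starting recipe, make fresh 100 mM TEAB at pH 8.5 with 1 mM dithiothreitol (DTT), 0.01% DDM, 3 ng/µL trypsin and 1.5 ng/µL Lys-C. The second protease lowers missed cleavages. Digest each cell in 1 µL for two hours at 50 °C without letting it dry. Promptly add 3 µL of 0.5% TFA and keep the plate cold. At about pH 2, thiols reoxidize slowly enough that you need no alkylation.

Then check the facility's search settings. They probably fix carbamidomethylation, which must be switched off for the recovered peptides to appear.

Precursors may rise by something like 15–20%, and proteins by about half that. The supporting evidence comes from one lab, and findings elsewhere vary. Split a plate between mixes with and without DTT, randomize the injections, and compare counts without match-between-runs or multi-cell references.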